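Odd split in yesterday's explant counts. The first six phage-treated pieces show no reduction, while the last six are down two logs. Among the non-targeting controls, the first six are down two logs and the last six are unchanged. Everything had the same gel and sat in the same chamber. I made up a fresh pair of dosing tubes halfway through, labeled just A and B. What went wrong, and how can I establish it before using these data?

Most likely, the targeting and non-targeting preparations were swapped in one pair of dosing tubes. A reciprocal reversal just when you changed tubes is hard to explain through biology or dead phage. If the targeting phage works as expected, the first six in each group got the wrong treatment and the fresh pair was right. The other possibility is that the first half's samples were transposed during plating or data entry.

Save all four tubes, even if they look empty, along with the parent stocks, plates and homogenates. Photograph the labels and write down what you remember of A and B before testing. Then check that the reversal falls exactly at the tube change, and compare the plate labels with your spreadsheet.

The quickest direct test is PCR that distinguishes the two constructs, or sequencing across the region where they differ, using each tube's residue with the parent stocks as references. Rinse empty tubes with about 50 µL of buffer. If enough remains, have a colleague code the samples and test killing on the target strain too. If the first tubes are gone, try construct-specific qPCR on homogenates from all four sets of six, which also shows what the pieces actually received.

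If that independently establishes a swap, reassign the samples, document the correction and include dosing batch in the analysis. Otherwise, treat the whole run as exploratory and repeat it, because relabeling from the counts assumes the result you were testing. Next time, give every tube a unique code with a written key, and freeze an aliquot of each.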